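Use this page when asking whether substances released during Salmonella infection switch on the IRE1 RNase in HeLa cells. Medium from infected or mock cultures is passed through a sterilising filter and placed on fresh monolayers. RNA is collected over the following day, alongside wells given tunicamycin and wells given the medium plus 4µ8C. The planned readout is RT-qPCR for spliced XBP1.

1. Confirm which cells supply the RNA. Splicing can miss active IRE1 in infected cells, where the ligase RTCB may fall. These monolayers receive no bacteria and should retain RTCB, so the usual assay applies.
2. Divide spliced/total XBP1 by the value for time-matched mock medium, which controls for spent medium.
3. Score a reproducible rise that 4µ8C blocks as RNase activity, because the inhibitor ties it to IRE1.
4. Check that your tunicamycin wells respond, as usual. Findings vary among labs, so let your own controls confirm that these cells splice.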